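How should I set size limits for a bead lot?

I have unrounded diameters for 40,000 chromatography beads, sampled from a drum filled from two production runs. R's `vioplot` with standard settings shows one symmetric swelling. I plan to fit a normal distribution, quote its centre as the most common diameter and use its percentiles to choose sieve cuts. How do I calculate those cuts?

Best answer: Two overlapping size groups can look like one once their density is smoothed. For equal Gaussian groups of spread σ and a Gaussian bandwidth h, two peaks survive only beyond a separation of 2√(σ² + h²). Default `vioplot` can lose a split of about 2.5σ even at your sample size, and a textbook bandwidth will not tell you its actual smoothing. Your "most common diameter" could therefore lie in a valley, and the fitted cuts would retain the wrong fractions.

Run `diptest::dip.test(d)` first, treating a small p-value as evidence against one peak. Compare `DataVisualizations::MDplot` with a fine histogram, and overlay a Gaussian using the median and IQR/1.349. A flattened top or shoulders should make you doubt the normal model even when the test is quiet.

If two peaks appear, report both and examine the production runs separately. Either way, you can take cuts directly from the data: `quantile(d, c(0.05, 0.95))` brackets the middle 90% of beads by number without assuming any shape.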